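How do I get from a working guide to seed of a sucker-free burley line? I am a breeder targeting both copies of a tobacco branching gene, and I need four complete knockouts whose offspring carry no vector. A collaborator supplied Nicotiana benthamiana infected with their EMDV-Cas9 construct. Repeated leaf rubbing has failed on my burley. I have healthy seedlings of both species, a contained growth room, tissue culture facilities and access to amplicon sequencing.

Make your burley the rootstock and inoculate a healed N. benthamiana scion. Although a tobacco shoot on top ought to import virus through the phloem, expect only about a third as much editing that way. Rootstocks probably become more extensively infected. The evidence is narrow, so sequence a few reversed grafts if you want to check your variety.

1. Under insect-proof containment, pair healthy plants six to eight weeks old with matching stems.
2. Decapitate the burley, retaining several leaves and axillary buds, and split the stem about 1 cm deep.
3. Insert a wedge-cut N. benthamiana shoot and wrap the union.
4. Heal for seven days at 27°C and 80% humidity in continuous light. Then grow at 25°C with 16-hour days.
5. Rub fresh infected sap onto two scion leaves and rinse.
6. Expect scion symptoms in about two weeks and tobacco symptoms two weeks later. Leave the suckers on, because you will harvest them.
7. About a week after systemic infection, collect young symptomatic burley leaves. Sequence each homeolog and choose the leaves with the highest ratio of indel reads to total reads.
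8. Culture sterilized discs without selection on Murashige and Skoog medium with 1 mg/L benzylaminopurine for four to six weeks. Root shoots without hormone for about three weeks.
9. Genotype every target copy, and test separately for virus by RT-PCR.
10. Self the knockouts, then confirm inheritance and virus loss in the seedlings, since chimeric edits may not transmit.

Size step 8 generously. The share of plants with any edit will be only about half the leaf frequency, apparently because infected cells regenerate poorly. Complete knockouts are rarer, so budget on roughly one shoot in seven from well-edited leaves. Four then require about 28 shoots on average, and 45 would give you a margin. Keep infected knockouts too, because their seed progeny can be virus-free.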